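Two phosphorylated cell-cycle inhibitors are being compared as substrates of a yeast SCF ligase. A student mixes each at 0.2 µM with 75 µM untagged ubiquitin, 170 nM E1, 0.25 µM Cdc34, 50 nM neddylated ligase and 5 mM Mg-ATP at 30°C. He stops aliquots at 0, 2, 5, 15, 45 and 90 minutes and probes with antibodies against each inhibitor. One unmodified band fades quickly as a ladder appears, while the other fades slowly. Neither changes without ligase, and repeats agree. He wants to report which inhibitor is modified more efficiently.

**Question 1. Does anything about the ubiquitin call for another experiment before he compares the inhibitors?**

No. That need arises when ubiquitin carries a tag. His6 in particular can hold back modification of one substrate while leaving another substrate of the same ligase unaffected, so even a shared reagent and a working positive control can give a misleading order. How often this happens is unknown, and the check is to run tagged and untagged ubiquitin side by side. This student used untagged ubiquitin from the start. A ubiquitin tag cannot explain his slow reaction, and he can analyze the blots he already has.

**Question 2. How should he turn those blots into a comparison?**

He should choose exposures in which the unmodified bands are unsaturated, subtract background, and measure that band, U, at each time. Conversion is 1 − U(t)/U(0), using each inhibitor's own zero-time sample. He then plots conversion against time and takes the slope of the early, approximately linear portion. Any loss without ligase would be subtracted, but his controls show none. Finally, he compares the slopes and reports their variation across repeats.

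Early slopes are the right measure because fast and slow reactions can approach the same endpoint. Ladder darkness is unsuitable because the two antibodies need not give equal signals for equal amounts of product.

**Question 3. What can he conclude?**

The straightforward reading is correct. The inhibitor whose unmodified band disappears faster is the more efficient substrate of this ligase with Cdc34 under these conditions, and he should report it that way.

If he later wants to explain the difference, he can examine binding, folding, the extent of phosphorylation or another E2. Those experiments would extend a comparison that is already valid. A claim about which inhibitor is degraded faster in living yeast would require measurements in cells.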